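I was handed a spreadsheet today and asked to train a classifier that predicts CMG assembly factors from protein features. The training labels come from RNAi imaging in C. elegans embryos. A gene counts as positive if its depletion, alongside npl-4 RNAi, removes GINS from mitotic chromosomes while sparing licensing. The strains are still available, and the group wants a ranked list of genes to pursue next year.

My ranking can only be as good as these labels, and they do not specifically mean assembly. SLD-2 would qualify as a positive, yet embryos without it recruit GINS and fail at activation. I could be teaching the model to merge two functions, and cross-validation against the same labels would never expose that. Nobody knows how often this miscall happens, so I cannot apply a correction factor.

I need the positives rescored. I will request single depletions, with no npl-4 RNAi, and movies of GINS and histone in the female pronucleus starting as meiosis II ends. Both defects should slow decondensation, giving us time to see what is bound. Untreated, cdc-45 RNAi and mcm-10 deletion embryos will anchor my thresholds for timing and enrichment over nucleoplasm.

Among delayed embryos, bare chromosomes with normal nuclear GINS will earn the assembly label. Lingering GINS, backed by CDC-45, will move a gene to probable activation. Genes with no delay stay unresolved, since weak knockdown or redundancy could hide their role. I will train once those labels are back.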